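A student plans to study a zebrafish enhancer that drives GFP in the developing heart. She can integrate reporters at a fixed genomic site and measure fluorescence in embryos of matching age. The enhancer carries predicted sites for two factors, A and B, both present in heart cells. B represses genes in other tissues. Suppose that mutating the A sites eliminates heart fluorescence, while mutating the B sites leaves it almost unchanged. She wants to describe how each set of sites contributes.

**1. Would those readings show that the A sites activate and the B sites do not repress?**

No. They would show that the A sites are required. Those sequences might supply activation, or they might hold a repressor in check. In the second case, removing the repressor's sites would change little, since there would be little repression to relieve.

This arrangement, counter-repression, occurs in fly embryo reporters of the even-skipped stripe 2+7 enhancer. Mutating predicted Caudal sites abolishes stripe 2 and mutating Hunchback sites weakens it slightly, yet mutating both brings it back. The sequences at the Caudal sites prevent Hunchback from silencing the stripe. It isn't established how far this carries to other enhancers, so for the fish it is a possibility to test.

**2. What should she build and measure?**

She should make a reporter with both the A and B sites mutated. B is a sensible candidate because it is present in the same cells and represses elsewhere. She should use exactly the substitutions from the single mutants, and place the wild type, both singles and the double at the same insertion site. She should then measure heart fluorescence at one stage with the same settings. Two comparisons matter: the double against the A mutant, and the B mutant against the wild type.

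**3. How should she interpret the outcome?**

If the B mutation restores fluorescence to the A mutant without increasing it in the otherwise intact enhancer, she should infer that the A-site sequences block repression through the B sites. An additional activating role would remain possible.

If the B mutation increases fluorescence in both backgrounds, the rescue is not enough, because removing an ordinary repressor's sites can do that.

If the double stays dark, the A sites could be activating or could be blocking some other repressor. She should then report them as required for heart expression and leave their role unassigned.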